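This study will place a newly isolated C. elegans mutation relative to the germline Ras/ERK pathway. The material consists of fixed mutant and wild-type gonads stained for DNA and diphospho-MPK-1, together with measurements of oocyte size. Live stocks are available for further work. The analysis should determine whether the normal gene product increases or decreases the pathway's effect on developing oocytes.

The primary endpoint will be oocyte size in two sensitized backgrounds, weak mpk-1 and activated let-60, with all genotypes raised at 20 and 25 °C. We will call the gene a positive contributor if its loss exaggerates the large mpk-1 oocytes and corrects the small let-60 oocytes. The converse will indicate an inhibitor, and mixed outcomes will remain unassigned.

Intensity cannot make this call. Removing rskn-1 produces ectopic loop phosphorylation while behaving as reduced signaling in both backgrounds, although that evidence comes from a single allele.

Staining will instead establish position. Genotypes will receive distinct marker antibodies before being stained together and imaged on one slide at wild-type exposure. Early pachytene, midpachytene, loop and proximal oocytes will each get a score. Precocious early pachytene activation is the pattern associated with Ras-driven small oocytes, and a loop increase alone will not predict enhancement.

HTP-1 phosphorylation and pachytene nuclei past the loop will serve as cross-checks. Any lip-1 comparator will undergo the full analysis, because reports conflict over whether its loss raises or lowers germline signaling.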